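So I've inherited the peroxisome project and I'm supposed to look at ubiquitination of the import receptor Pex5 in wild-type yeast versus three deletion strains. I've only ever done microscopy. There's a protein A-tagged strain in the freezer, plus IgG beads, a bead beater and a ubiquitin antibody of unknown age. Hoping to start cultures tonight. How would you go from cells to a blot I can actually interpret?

I'd precipitate the cells with TCA to preserve ubiquitination, then detect modified Pex5 as slower bands through its protein A tag. First confirm that the tag is on Pex5 in all four strains. Otherwise, you'll need to tag them or borrow a Pex5 antibody.

Tonight, start cultures at 30 °C, including an untagged control and ideally a pex4 or pex1 deletion, which accumulates ubiquitinated Pex5. Tomorrow, grow in 0.3% glucose for about eight hours, then induce overnight in medium containing 0.1% oleate and 0.05% Tween 40.

Bead-beat 10 OD units in 300 µL cold 20% TCA, pellet, and wash with acetone. Resuspend thoroughly in 150 µL SDS sample buffer containing 20 mM NEM and no reductant, neutralising with just enough Tris if yellow. Split, add 100 mM DTT to half, and heat that half at 65 °C for ten minutes. Keep the other at room temperature, since heat or high pH may strip some of the scarce cysteine-linked ubiquitin. Run 0.3 OD units per lane on an 8% gel, check loading with Ponceau, and probe with peroxidase anti-peroxidase.

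A DTT-resistant ladder suggests lysine-linked polyubiquitination, typical of blocked recycling. A single DTT-sensitive band suggests the normal cysteine-linked monoubiquitin, which is often faint. If you need more signal, enrich on IgG beads from solubilised membranes prepared with NEM.

Skip the old ubiquitin antibody, since protein A binds IgG and can give false positives. Instead, confirm the bands by expressing Myc-tagged ubiquitin, which shifts them upwards.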